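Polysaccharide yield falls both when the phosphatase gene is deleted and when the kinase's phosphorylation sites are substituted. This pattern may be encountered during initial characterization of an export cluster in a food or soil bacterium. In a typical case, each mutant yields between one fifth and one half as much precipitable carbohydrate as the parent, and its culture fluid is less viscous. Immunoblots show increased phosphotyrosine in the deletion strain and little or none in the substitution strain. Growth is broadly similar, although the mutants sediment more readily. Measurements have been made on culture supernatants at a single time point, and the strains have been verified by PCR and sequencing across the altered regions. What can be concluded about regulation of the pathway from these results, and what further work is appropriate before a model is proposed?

The results suggest that normal yield requires both the phosphatase and the tail tyrosines, but they do not establish a need for phosphorylation. In Wzc-type kinases, an unphosphorylated tyrosine can bind the neighboring subunit through its hydroxyl. Substitution, even with phenylalanine, may break that contact as phosphorylation does, so both mutants could reflect inhibition by phosphorylation. Cycling or an optimal intermediate level would give the same pattern. The substitutions might also impair the kinase directly, and the phosphatase may have other substrates.

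The most informative additional strains keep the tail intact: a kinase with its catalytic Walker A lysine changed to alanine, alone and combined with the phosphatase deletion. The direction varies between systems. Increased yield from the inactive kinase would indicate inhibition, whereas a decrease could reflect cycling, protein loss or impaired nucleotide binding. The double mutant should lack kinase phosphotyrosine and match the inactive kinase in yield if the phosphatase acts by reversing its activity. A catalytically inactive phosphatase and graded phosphatase expression would then test whether activity, and how much, is required.

It is also necessary to establish that less polymer is being made. Supernatant measurements miss material retained on cells, and shorter chains both precipitate less efficiently and give lower viscosity. Faster sedimentation could reflect either thinner medium or an altered cell surface. Released and cell-bound carbohydrate should therefore be measured at three or four time points in at least three independent cultures, normalized to biomass and corrected for a medium blank. Chain length should be compared by SEC-MALS or stained gels.

Each mutant should also be complemented at near-native expression, since local sequencing does not exclude polarity or secondary mutations, and kinase abundance should be checked independently of phosphotyrosine.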